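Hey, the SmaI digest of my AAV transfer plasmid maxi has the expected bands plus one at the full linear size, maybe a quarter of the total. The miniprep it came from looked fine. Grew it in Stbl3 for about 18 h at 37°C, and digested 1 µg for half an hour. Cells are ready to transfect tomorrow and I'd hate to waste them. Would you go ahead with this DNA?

I'd repeat the digest today before committing. The likeliest explanation is that some of the plasmid lost the SmaI sites in one ITR during the maxi culture, but a 30 minute digest could also be incomplete.

Digest 500 ng for two hours with fresh SmaI at 25°C (it dies quickly at 37°C), or XmaI at 37°C. Run it beside identically digested miniprep and uncut maxi.

- If the band disappears or becomes very faint, it was a partial digest, so go ahead.
- If it persists only in the maxi, you have ITR deletions. At a quarter of the total, you should still get usable vector for a pilot or routine labeling, though possibly less of it. For quantitative work or a large, costly prep, I'd remake the DNA.
- If both preps now show it, suspect the enzyme and try another tube.

The cells needn't go to waste, since you can split them and transfect a few days later. For a small transfection, the miniprep may be enough if it is transfection grade.

To remake it, retransform the good miniprep, screen several small colonies, and grow at 30°C, harvesting before the culture saturates. Growing two clones in parallel gives you a spare if one fails the digest.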